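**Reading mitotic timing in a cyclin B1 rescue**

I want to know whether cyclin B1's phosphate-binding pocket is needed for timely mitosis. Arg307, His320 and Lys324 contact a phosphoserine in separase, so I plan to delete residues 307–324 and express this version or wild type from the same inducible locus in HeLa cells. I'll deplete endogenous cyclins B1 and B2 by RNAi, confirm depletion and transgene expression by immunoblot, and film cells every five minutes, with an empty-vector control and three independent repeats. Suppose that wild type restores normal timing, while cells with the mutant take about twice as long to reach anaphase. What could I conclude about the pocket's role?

Let's start with what we actually remove. We want to lose three side chains that contact a phosphate, but deleting 307–324 takes out eighteen residues, backbone included. That stretch lies within the second of cyclin B1's two helical cyclin folds. The three residues form a pocket because the surrounding structure holds them together, and the residues between them contribute to helices and packing. Joining 306 to 325 is therefore likely to distort the domain.

How much would that matter? We have depleted B1 and B2, so the cells rely heavily on this transgene to activate CDK1. The first cyclin fold makes the main CDK1 contacts, but the two folds pack together, and a destabilised protein could bind or activate CDK1 poorly. Even a partial loss could slow spindle assembly and chromosome alignment, keeping the checkpoint on and plausibly doubling the time to anaphase. With a deletion this large, that is a leading explanation.

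Now, would our controls catch it? The immunoblot shows that protein is present, but a misfolded protein can give a normal band. Wild-type rescue validates the depletion and expression system. If the mutant does better than empty vector, we learn that it retains some function, which fits both a selective pocket defect and a generally weakened cyclin.

So we could conclude that the deletion fails to support normal mitotic timing, but we could not attribute the delay to the pocket. We should instead substitute Arg307, His320 and Lys324, singly and together, for example with alanine. Surface substitutions are much less likely to disrupt the fold, and we can check that by comparing CDK1 binding and kinase activity on a pocket-independent substrate, such as histone H1, with wild type. If those remain normal while phosphate-dependent binding is lost and the delay persists, we have good evidence that timely mitosis needs the pocket.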